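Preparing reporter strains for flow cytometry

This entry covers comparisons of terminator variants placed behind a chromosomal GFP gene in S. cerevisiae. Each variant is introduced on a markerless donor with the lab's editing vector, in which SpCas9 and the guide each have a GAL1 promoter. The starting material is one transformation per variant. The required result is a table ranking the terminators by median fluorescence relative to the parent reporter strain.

The ranking depends most on which colonies you pick. An unedited clone retains the original terminator and makes its supposed variant look just like the parent.

1. Confirm on the map that your vector has two GAL1 promoters. The copies can recombine, probably deleting editing functions but sparing the marker. The resulting cells outgrow those that are expressing nuclease and repairing breaks. With only one copy, there is no established reason to choose by size.

2. Spread cells sparsely on selective galactose plates and allow four to five days at 30°C. Crowding obscures real size differences, and picking early leaves you with only the fast growers.

3. **Choose small, isolated colonies, even for variants that should not affect growth.** Taking the healthiest-looking colonies enriches for editing failures. Log each size before restreaking, when that information is lost.

4. Run PCR with primers beyond both donor arms, then sequence clean positives. These primers test the chromosomal locus itself. Small colonies can still be unedited.

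5. Estimate the edited fraction p from the first eight to twelve small colonies. Screen n = ln(0.05)/ln(1 − p), rounded up, for a 95% chance of at least one correct clone. At p = 0.3, allow nine per variant.

6. Genotype several large colonies whenever the vector is new to you. Support for this practice comes from a narrow set of vectors, so your advantage may differ. Do not reject a guide merely because a no-donor plate has large colonies, as recombination can explain them.

7. Cure the plasmid and compare growth with the parent. Lasting slowness points to something else, such as a petite mutation or a harmful edit, and can distort fluorescence.

8. Measure and rank only verified, plasmid-free clones, grown alongside the parent, so that differences can be attributed to the terminators.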